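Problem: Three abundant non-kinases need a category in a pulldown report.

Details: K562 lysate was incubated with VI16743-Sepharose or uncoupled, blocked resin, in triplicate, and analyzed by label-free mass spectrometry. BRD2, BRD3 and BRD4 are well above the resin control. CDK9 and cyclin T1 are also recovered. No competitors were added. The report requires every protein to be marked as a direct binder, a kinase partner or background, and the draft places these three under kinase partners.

Likely cause: The ligand is probably occupying their bromodomains. BRD2, BRD3 and BRD4 appear together on structurally unrelated kinase inhibitors, including VI16743, and a compound needs no recognizable acetyl-lysine mimic to fit these pockets.

Why the draft falls short: CDK9 binds broad-spectrum resin in its own right, so finding it reveals little about BRD4. The C-terminal motif that links BRD4 to CDK9-cyclin T is also missing from BRD2 and BRD3. The resin control argues against background.

Fix: Change all three entries to "putative direct binder, probably through its bromodomains; indirect capture not excluded." Keep the qualification, because the support for this ligand comes only from enrichment.

Verification: Set up three separate titrations, using free VI16743, a BET bromodomain inhibitor and a selective CDK9 inhibitor. The first checks specificity but cannot distinguish targets from their partners, which leave together. Call binding direct if the BET inhibitor displaces the proteins and they stay bound while CDK9 is competed away. Restore the partner label for any protein that falls in step with CDK9 in the third titration.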